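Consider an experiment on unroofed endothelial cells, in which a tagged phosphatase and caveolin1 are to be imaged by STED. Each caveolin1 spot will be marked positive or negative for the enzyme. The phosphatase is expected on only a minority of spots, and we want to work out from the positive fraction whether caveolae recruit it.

Only a minority will be positive, and such fractions are ambiguous. In fibroblast sheets, tagged EHBP1, which is caveolar, and one overexpressed, mainly clathrin-localized dynamin2 mutant both reach about a fifth. Endothelium therefore needs checking.

A positive spot can reflect binding, coincidence or, conceivably, adjacent clathrin. Staining clathrin and keeping only distant caveolae removes the last possibility. Equally sized, equally distant caveola-free patches measure coincidence. Subtracting their positive fraction thus leaves overlap that neither explains.

If that remainder is clearly positive, pursue endogenous staining and correlative electron microscopy before claiming recruitment.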